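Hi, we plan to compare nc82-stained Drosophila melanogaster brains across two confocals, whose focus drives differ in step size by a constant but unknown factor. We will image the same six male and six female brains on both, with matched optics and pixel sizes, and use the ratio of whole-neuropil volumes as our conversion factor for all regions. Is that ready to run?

Yes. Letting a whole stand for its regions is risky when some regions change and others don't, because the unchanged bulk waters down the difference. Sex is an example in these very brains. The arch, ring and lateral junction are visibly enlarged in males, and are the first places to look when sexing a stack, yet they hardly move the total.

That requires unequal changes, and your comparison has none. A constant step error stretches every structure along the same axis by the same proportion. Each brain is also compared with itself, so its sex drops out of the ratio.

Go ahead and segment both sets in the same way, divide one volume by the other for each brain, and use the mean of the twelve ratios.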